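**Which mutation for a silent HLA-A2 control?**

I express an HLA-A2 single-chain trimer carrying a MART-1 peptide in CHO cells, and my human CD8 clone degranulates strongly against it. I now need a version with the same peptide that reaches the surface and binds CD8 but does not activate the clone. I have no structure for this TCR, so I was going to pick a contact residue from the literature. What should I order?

**Best answer**

Order V152E, changing valine 152 to glutamate. Count from the start of the mature heavy chain, not the start of your trimer.

The literature will probably point you to K66A, but hotspots mapped with other peptides transfer unreliably, and T cells are sensitive enough to respond to a partly impaired ligand. K66A can also lower surface expression even with the peptide tethered, leaving you a control that is both active and mismatched in density.

Transiently express the V152E MART-1 trimer, coculture with your clone for about three hours, and measure CD107a, IFN-γ and TNF. Accept it only if all three fall to the background given by untransfected CHO cells. Confirm this in stable clones with high HLA-A2 levels matched to wild type. To check CD8 function, put V152E in a nonstimulatory trimer and coexpress it with a little wild-type agonist. It should enhance the response.

The evidence for V152E covers few specificities, so these checks matter. If you can afford it, screen other helix substitutions alongside it.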